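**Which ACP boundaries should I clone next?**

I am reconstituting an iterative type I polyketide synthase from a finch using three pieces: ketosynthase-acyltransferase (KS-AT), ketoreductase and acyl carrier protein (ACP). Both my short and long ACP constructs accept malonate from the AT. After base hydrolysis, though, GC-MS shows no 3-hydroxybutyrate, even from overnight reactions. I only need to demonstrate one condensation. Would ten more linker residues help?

**Best answer:** Before recloning, get some *E. coli* holo-ACP and run it alongside yours at equal holo concentration. Accepting malonate doesn't show that a detached carrier can work with the KS. A naturally separate carrier can succeed where new boundaries don't, although the evidence is limited to one avian synthase.

Confirm that each carrier loads and your KS gets primed. If only the bacterial ACP gives product, and omitting KS abolishes it, you have your condensation. If neither does, your KS fragment may be at fault, so try the full-length protein.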